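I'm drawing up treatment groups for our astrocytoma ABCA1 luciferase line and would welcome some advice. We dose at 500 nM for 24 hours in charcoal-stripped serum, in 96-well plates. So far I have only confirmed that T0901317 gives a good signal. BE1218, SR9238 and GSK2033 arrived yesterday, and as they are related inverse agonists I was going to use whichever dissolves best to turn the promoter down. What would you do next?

Measure which way each compound moves your reporter before choosing one. Run concentration-response curves in your usual medium with vehicle and T0901317, then calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Choose a compound that is clearly negative at 500 nM.

These relatives are not interchangeable, despite their shared label. Expect GSK2033 and SR9238 to suppress, while BE1218 may partially activate, which would reverse your manipulation. Evidence on BE1218 is limited and conflicting, so trust your curves. SRC1 coactivator recruitment to LXRβ can corroborate a positive response.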